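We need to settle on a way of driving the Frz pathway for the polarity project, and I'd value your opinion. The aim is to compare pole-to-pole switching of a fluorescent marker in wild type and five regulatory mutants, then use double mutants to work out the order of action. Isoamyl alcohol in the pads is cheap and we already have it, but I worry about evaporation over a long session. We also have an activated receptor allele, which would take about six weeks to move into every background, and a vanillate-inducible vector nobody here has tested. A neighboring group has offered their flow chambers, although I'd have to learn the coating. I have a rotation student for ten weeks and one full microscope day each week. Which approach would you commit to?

I'd commit to isoamyl alcohol in sealed pads. It works in your existing strains and lets you vary the dose, which matters because strong stimulation can hide or invert phenotypes. Mutants lacking the inhibitory FrzE receiver switch more than wild type at low doses but nearly stop at high ones, probably from excess signal, so an inhibitor can look like a required activator.

- Spend three weeks titrating all six strains at 0, 0.03, 0.075, 0.1 and 0.3%, with a frzE deletion as a negative control. Choose low and high doses that preserve motility, on either side of any crossover with wild type.
- Add the alcohol to cooled agar just before casting, seal with a Gene Frame or VALAP, and use a fresh pad for each movie. Wild type at the start and end of each day will reveal drift.
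- Use weeks four to six for the single mutants, unstimulated and at both doses. After a fixed settling time, image every 15 seconds for 30 minutes, counting switches in about 50 cells per condition on three separate days.
- Start building doubles as soon as the singles differ, leaving the last weeks to image them at the same doses. Pairs with opposite phenotypes tell you most about order. If a mutant stops switching at high doses, delete the amplifier frzZ in it. Restored switching points to excess signal.

If drift persists despite sealing, or you need the same cells before and after stimulation, move to the flow chambers. The activated allele is best saved for confirming one or two key results, such as reproducing a collapse without alcohol to exclude toxicity, since moving it everywhere would consume most of the rotation. I'd leave the untested vanillate vector out of this project.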